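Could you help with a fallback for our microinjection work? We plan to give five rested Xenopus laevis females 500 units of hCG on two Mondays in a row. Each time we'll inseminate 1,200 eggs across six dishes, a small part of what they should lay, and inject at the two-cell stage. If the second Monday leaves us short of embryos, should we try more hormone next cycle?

Before changing the dose, notice that you're asking a recently used source for a repeat performance and judging it by the final tally. A tally can fall because less material arrives or because less of it works, and boosting supply is little help if you already leave most of it unused.

More hormone would be aimed at egg supply, which is unlikely to be your limit. Females re-induced after seven days lay about as many eggs as the first time. The likelier weakness is the proportion that cleaves. Its cause is unknown, so there is no basis for expecting extra hCG to repair it.

Keep the dose and fertilise more of what you have. Score about 200 eggs per female on the first Monday, then assume 0.65 times that cleavage proportion for the second, so that 80% becomes roughly 50%. This is a cautious allowance, as the drop is less certain than the maintained yield. Inseminate about 1,800 eggs in nine dishes, keep the clutches apart, and check the first cleavages promptly so you can fertilise more.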